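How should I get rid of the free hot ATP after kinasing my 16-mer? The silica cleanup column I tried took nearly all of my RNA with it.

Use a Sephadex G-25 spin column, which retains ATP and lets your 16-mer through. Standard silica protocols bind such short RNA poorly, and G-50 can also cost you yield.

1. Stop the reaction with EDTA in excess of the magnesium, and bring it to the column's recommended volume, usually 25 to 50 µL.
2. Resuspend the resin and spin out the storage buffer, typically for 1 minute at about 735 × g.
3. Load slowly onto the centre of the bed, since liquid running down the side carries ATP through.
4. Spin for 2 minutes at the same speed into a low-binding tube.

A second column removes most remaining ATP at some cost in yield. To check, run a little before and after cleanup on a 20% denaturing gel, stopping while the ATP is still on it. A hot column is expected and needn't mean lost RNA.

If you need strictly full-length probe, as for decay or footprinting assays, gel purify instead. Cut the band from a 20% urea gel, elute overnight in 0.3 M sodium acetate with 1 mM EDTA, and precipitate with 20 µg glycogen and three volumes of ethanol. Keep the supernatant until you have confirmed that the counts are in the pellet.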